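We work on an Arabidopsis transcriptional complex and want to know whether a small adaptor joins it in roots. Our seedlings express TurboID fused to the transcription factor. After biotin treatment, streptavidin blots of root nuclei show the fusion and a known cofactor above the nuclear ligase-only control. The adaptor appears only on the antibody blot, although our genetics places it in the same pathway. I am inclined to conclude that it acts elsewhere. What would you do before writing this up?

I would make a line with TurboID on the adaptor. Your present experiment can reveal it only if it is both nearby and able to receive biotin. Proteins differ enough in the second respect that a close partner can go unseen.

Verify the new fusion's localization, then repeat the treatment with the same control. Match streptavidin bands to antibody bands for the transcription factor, the adaptor fusion and the native adaptor. Do not discard lines just because the fusion's streptavidin band is weak, since carrying the enzyme does not make a protein easy to label.

A strongly and specifically labeled transcription factor supports proximity in roots. If the adaptor's two forms remain dim alongside it, poor biotin acceptance is the likely reason you missed it. A brightly self-labeled adaptor should turn your attention to tag geometry or abundance. No labeling either way leaves the matter undecided.

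The precedent for this pattern is qualitative and comes from BirA* in Dictyostelium. It may not apply to your protein or enzyme, and the swap is how you check.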